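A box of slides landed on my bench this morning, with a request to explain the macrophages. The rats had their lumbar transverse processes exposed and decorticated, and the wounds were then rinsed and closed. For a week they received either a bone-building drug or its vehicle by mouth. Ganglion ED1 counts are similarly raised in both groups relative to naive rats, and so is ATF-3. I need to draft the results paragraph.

Before crediting surgery, I should check what else these groups shared. Had the drug been delivered on collagen, the sponge could have drawn macrophages into nearby ganglia, and ATF-3 would not have ruled that out. These rats were dosed orally, though, and no carrier was left in the wound. The vehicle animals already show what the operation does.

I will subtract naive from vehicle for the surgical effect, and vehicle from treated for the drug effect. My paragraph will report a postoperative macrophage increase, consistent with nerve injury, with no detectable contribution from the drug.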